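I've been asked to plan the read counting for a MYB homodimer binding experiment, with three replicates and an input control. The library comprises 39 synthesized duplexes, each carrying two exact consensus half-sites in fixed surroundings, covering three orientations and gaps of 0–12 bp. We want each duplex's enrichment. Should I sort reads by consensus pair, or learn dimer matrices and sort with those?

One string would have to recognize every arrangement, which makes me pause, since narrow detectors lose variants. An antibody to one fly species' Vasa protein misses hybrid germ cells expressing only the other species' version. Among genomic peaks, I could likewise miss tight dimer sites in which one half no longer resembles the monomer motif.

But that requires molecules lacking a consensus half, and this library has none by design. Whatever the protein might prefer, every duplex it can capture carries both strings, and is equally findable.

I'll sort by consensus pair, tally each orientation and gap, and divide each duplex's share of bound reads by its share of input.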